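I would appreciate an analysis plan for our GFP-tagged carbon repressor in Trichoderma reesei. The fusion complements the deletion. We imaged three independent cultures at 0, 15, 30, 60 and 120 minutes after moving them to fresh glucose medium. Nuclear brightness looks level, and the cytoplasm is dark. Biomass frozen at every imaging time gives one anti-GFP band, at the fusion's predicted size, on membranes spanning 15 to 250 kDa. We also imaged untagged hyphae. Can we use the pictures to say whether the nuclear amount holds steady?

Yes, you can quantify the images in the usual way. Nuclear brightness misleads when a factor is degraded and its GFP survives, apparently staying in the nucleus. That shows up on a blot as GFP-containing fragments, particularly near 27 kDa. Your samples match the imaging times, your membranes cover that region, and only the full-length fusion appears. Fluorescence is therefore a reasonable proxy for this repressor under these conditions.

1. Confirm that laser power, gain and exposure were the same throughout, and that the nuclei are unsaturated. Clipped pixels would flatten a real change.
2. Select hyphae by a consistent rule, and outline all nuclei that lie fully within the imaged volume. Use a separate nuclear marker if you have one, and otherwise take care to include the dim nuclei.
3. Subtract background, using your untagged hyphae to estimate autofluorescence. If you imaged the same fields repeatedly, correct for bleaching.
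4. Record the integrated intensity of each nucleus as your measure of amount. Record its size and the neighboring cytoplasmic intensity too, so that you can recognize swelling or redistribution.
5. Average the nuclei within each culture at each time. Your sample size is three cultures, since nuclei from one culture are not independent replicates.
6. Divide each culture's values by its own starting value, and plot all three trajectories with their mean.
7. Estimate the change over time with a confidence interval, accounting for the repeated sampling of each culture. Decide beforehand how large a change would matter biologically, because a nonsignificant test alone does not demonstrate constancy.

If the interval excludes changes of that size, report that the nuclear amount of the repressor remained steady for two hours in glucose. Show representative images with identical display settings, and put your existing blot beside them. This conclusion needs no further experiments.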